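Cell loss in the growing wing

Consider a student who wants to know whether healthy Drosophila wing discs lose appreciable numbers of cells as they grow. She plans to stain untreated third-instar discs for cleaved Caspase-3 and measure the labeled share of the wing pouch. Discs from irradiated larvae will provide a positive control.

Irradiated tissue verifies the staining procedure without establishing sensitivity to natural death. In eye discs, Caspase-3 can appear almost blank where cleaved Dcp-1 marks cells anterior to the furrow. This observation is qualitative, baseline Dcp-1 results vary among laboratories, and whether wings show the same marker difference is unsettled.

The student should therefore stain separate sibling discs for Dcp-1 (1:200) and Caspase-3 (1:500). She should measure positive area over pouch area on maximum projections, using constant settings and a threshold that captures visible signal and the rise after irradiation. Any baseline signal should be tested with reaper/hid/grim RNAi under a pouch driver.

Why might the markers disagree? The cause is unknown. Caspase-3 activation might be briefer, or its antibody might be less sensitive at the working dilution.

If only Dcp-1 gives signal and the knockdown nearly abolishes it, she should adopt Dcp-1. If both are blank despite good positive controls, she should try TUNEL before concluding that cell loss is slight.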